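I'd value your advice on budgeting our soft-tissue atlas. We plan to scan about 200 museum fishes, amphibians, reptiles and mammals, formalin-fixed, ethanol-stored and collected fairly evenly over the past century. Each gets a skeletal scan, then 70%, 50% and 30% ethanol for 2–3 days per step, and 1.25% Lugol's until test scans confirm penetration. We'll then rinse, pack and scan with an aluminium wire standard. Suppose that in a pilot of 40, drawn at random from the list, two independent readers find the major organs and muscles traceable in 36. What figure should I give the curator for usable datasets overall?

Consider what a muscle fibre in one of your oldest specimens has been through. Formalin cross-linked its proteins, and then decades in ethanol drew out lipid and water, leaving it somewhat shrunken but structurally in place. If its jar dried out or fixation was poor, it may be damaged beyond use. Age could therefore cost you specimens, but it would only upset the forecast if the pilot had badly underrepresented the old ones. A random 40 from your list should include roughly ten from the oldest quarter, so those losses are already reflected in your four failures. If most old specimens were unusable, you would be unlikely to have seen 36 successes.

During processing, that fibre takes up water gradually over six to nine days, then binds iodine and may shrink somewhat as the Lugol's acidifies. A fibre deep in a large mammal waits much longer for iodine than one in a small frog, but your test scans allow for that. During rinsing and the wait for the scanner, some iodine diffuses out again. Your pilot specimens experienced all of this and were judged on the final images, so these effects are also counted, provided the timing and packing stay similar in production. Modest shrinkage matters for organ volumes, but much less for tracing anatomy.

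I would tell the curator to expect about 180 usable datasets out of 200, or 90%, with usable meaning that the major organs and muscles are traceable. The pilot's 95% interval is roughly 77–96%. With 36 successes in hand and 160 specimens to go, that gives a practical range of about 160–190. Budget on 180, and use 160 if you need a conservative commitment. No further discount for specimen age is warranted.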